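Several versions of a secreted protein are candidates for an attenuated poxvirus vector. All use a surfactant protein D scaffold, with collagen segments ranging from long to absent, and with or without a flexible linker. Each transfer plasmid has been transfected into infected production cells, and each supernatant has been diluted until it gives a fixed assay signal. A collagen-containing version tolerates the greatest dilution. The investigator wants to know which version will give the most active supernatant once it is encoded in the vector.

Ordinarily one builds only the winner, which assumes that relative yields survive genomic insertion. They may not.

Activity is approximately A = C × S, where C is concentration and S is activity per unit protein. Between designs, A₁/A₂ = (C₁/C₂) × (S₁/S₂). Insertion can selectively lower C for collagen-containing fusions, and the order reverses once C₁/C₂ falls below S₂/S₁. Further transfections cannot measure that new concentration ratio.

Therefore, build the best collagen-free design alongside the winner, and choose by activity per volume from matched recombinant infections. Evidence for reversal is narrow, so no correction factor can replace this comparison.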